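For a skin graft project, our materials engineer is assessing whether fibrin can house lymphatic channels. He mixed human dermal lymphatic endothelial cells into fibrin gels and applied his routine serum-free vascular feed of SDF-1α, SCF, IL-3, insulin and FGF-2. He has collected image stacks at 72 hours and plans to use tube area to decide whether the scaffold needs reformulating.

The feed needs attention before the scaffold can be judged. It supports blood vessel tubes, but yields largely cordlike, apparently unstable growth from these lymphatic cells.

He should cast fresh gels and supplement that feed from the beginning with forskolin, tubacin and SB239063, each at 10 µM, plus 100 µM IBMX, renewing it on day two. This promotes hollow, branching networks within two to three days, in fibrin as well as collagen, without VEGF-C or phorbol ester. Evidence is limited to one laboratory, so he should check lumens confocally against unsupplemented gels.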